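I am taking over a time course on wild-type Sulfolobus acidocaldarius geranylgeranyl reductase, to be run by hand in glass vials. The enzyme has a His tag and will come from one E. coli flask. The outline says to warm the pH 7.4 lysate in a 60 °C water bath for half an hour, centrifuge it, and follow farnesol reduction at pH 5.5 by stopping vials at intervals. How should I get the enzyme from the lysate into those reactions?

A curve made in a hurry from that supernatant could pass off lost enzyme as slow catalysis. Heated preparations of this reductase largely precipitate at pH 5.5, whether I use vials or plates. It is a passing observation without a known cause, though spinning an acidified aliquot and running both fractions on a gel would let me check.

I'll skip the bath and use cobalt resin, since unheated affinity purification gives active enzyme that stays dissolved at this pH. After binding filtered lysate and washing, I'll elute with 10 mM PBS, pH 7.4, containing 25 mM EDTA and 50 mM NaCl. Eluting with EDTA at pH 5.5 would recover less, so the acid comes later.

Each vial gets 18.5 µL of 1.08 mM FAD, 13.52 mM farnesol and 135 mM succinic acid at pH 4.0, plus 75 µL of eluate. Adding 6.5 µL of 1 M dithionite starts the reaction at pH 5.5. I'll incubate at 37 °C and take every time point from one pooled, unheated eluate.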